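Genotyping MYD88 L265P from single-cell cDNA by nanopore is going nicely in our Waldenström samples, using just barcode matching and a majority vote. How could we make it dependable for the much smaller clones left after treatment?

The main change I'd make is to count verified molecules rather than reads, then set thresholds against measured background. A majority vote lets one overamplified stray molecule make a cell mutant, and can outvote the mutation in a real heterozygous cell.

1. Enrich before loading, because cell numbers limit sensitivity. A 0.1% clone gives ten cells in 10,000, and you will genotype only some. Sort B cells and plasma cells, avoiding reliance on CD20 after rituximab, and record the fractions to calculate the original frequency.

2. Preserve molecules and limit chimeras. Pool three or four PCRs from around 10 ng of cDNA each, using a high-fidelity polymerase, generous extension and minimal cycles.

3. Build UMI consensuses. Use super-accuracy basecalling, match unambiguously to that sample's cell barcodes, and merge near-identical UMIs. Start with at least three reads and 80% agreement per molecule. This can still overcall mutants, so also make a strict set requiring each barcode and UMI pair to appear in the short-read data for MYD88, as separate evidence that the molecule existed.

4. Grade the calls. Treat two or more mutant UMIs as confident and one as provisional. Leave cells with only a few reference UMIs undetermined. Use strict calls to establish which populations carry the mutation, and the larger set only to compare expression within them.

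5. Measure background. T cells in the same sample estimate ambient RNA and barcode misassignment, while a healthy donor reveals PCR and sequencing errors. Prepare diagnostic samples separately to avoid carryover.

6. Add the patient's clonotype. The diagnostic immunoglobulin rearrangement is highly expressed and can support single-UMI calls. Use V(D)J enrichment with 5′ libraries or long reads with 3′, watching for ambient plasma cell transcripts.

7. Validate by dilution. Mix heterozygous mutant cells, such as BCWM.1, into normal cells at 1%, 0.1% and zero, then fix your thresholds. Test both call sets, since strict matching loses real molecules and its error rate needs measuring too. Report mutant cells out of those genotyped, along with the detection limit.

You can try steps 3 to 5 on your existing reads first. If you only need residual disease burden, ddPCR on marrow DNA is cheaper and usually more sensitive, and it also makes a good independent check.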